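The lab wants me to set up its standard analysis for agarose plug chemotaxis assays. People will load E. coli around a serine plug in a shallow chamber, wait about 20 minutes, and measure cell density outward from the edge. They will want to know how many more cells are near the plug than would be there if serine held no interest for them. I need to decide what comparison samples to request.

Cells that can't swim and cells that aren't attracted give different profiles in this assay. Non-swimming ∆fliC cells don't extend evenly to the plug. At 20 minutes the region bordering it is empty of them. So the tempting choice of a strain that can't chase anything would give me a denominator near zero just where the answer matters most, and attraction would look far too large. I mustn't let the analysis call that region repulsion, either.

What I need is to remove attraction while keeping motility. I'll request wild type at a buffer-only plug, which removes the signal, and ∆tsr at a serine plug, which removes the ability to sense it. Neither accumulates. Both must share the test strain's background and be loaded and timed in the same way.

For each distance from the gel, enrichment will be test density divided by swimming-control density, calculated once for each control. People can still use ∆fliC to examine serine metabolism where its cells are present, but I'll make the two swimming controls the required inputs.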